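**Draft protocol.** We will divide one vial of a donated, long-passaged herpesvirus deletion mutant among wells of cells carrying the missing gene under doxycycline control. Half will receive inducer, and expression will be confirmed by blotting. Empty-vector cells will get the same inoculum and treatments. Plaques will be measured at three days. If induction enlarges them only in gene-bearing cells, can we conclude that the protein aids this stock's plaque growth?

**Comments.** Doxycycline might affect plaques itself, but the empty-vector wells test that. An old, borrowed stock also raises the possibility of unlisted mutations being mistaken for the intended variable. That requires backgrounds to differ between the groups, as they can when a mutant is compared with a separately propagated rescuant. Here one vial supplies every well, so its variants are common to all groups. The proposed conclusion would hold.

1. Mix the inoculum and distribute it equally.
2. Induce, blot and measure as drafted.
3. Compare the effect of induction between the two cell lines.
4. If enlargement is confined to gene-bearing cells, attribute it to the supplied protein.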